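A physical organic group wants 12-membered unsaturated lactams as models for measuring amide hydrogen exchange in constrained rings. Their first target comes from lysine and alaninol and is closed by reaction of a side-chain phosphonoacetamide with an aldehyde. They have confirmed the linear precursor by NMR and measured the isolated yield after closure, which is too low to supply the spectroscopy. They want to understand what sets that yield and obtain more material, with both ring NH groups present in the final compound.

Install a removable 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen before that nitrogen is phosphonoacetylated. This choice follows from how the yield arises.

Each aldehyde molecule either cyclizes or is lost to competing reactions. Cyclization requires both that the ends meet and that the phosphonate carbanion can reach the carbonyl. Secondary amides favor extended arrangements, so substituting one can help the ends meet. The central amide looks like the natural hinge, but its nitrogen is bonded to the aldehyde's α-carbon. Dmb there can abolish closure, probably by blocking the approach. The ε-nitrogen offers a bend far from the aldehyde. Because Dmb comes off in acid, the NH can be restored.

That reasoning gives the following route.

1. Start with Nα-Cbz-lysine, which leads to better closure than the Boc derivative. React it overnight at 40 °C with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol, and collect the solid.
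2. Introduce the phosphonate with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane.
3. Attach unprotected alaninol with PyAOP and DIPEA.
4. Form the aldehyde with 1.2 equivalents of Dess–Martin periodinane in dichloromethane for 90 minutes, followed by thiosulfate and bicarbonate washes.
5. To limit dimerization, deliver it crude over two hours into THF containing Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents). Finish near 5 mM and stir overnight at room temperature.
6. Cleave both protecting groups with 9:1 TFA/thioanisole for four hours at 50 °C.

Verify the monomer by mass spectrometry and the E geometry by a vinyl coupling of about 15 Hz. If aldehyde lingers, recheck where Dmb sits.

This mechanism is plausible but unproven. For another ring size, begin with the amide remote from the electrophile, and test it on a small scale alongside the other placement and the unsubstituted chain.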